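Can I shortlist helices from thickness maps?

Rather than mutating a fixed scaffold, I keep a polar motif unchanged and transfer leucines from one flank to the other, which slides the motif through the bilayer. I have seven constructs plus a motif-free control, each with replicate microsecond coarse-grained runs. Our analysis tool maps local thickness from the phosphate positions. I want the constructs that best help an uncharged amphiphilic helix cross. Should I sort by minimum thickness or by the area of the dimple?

Count the lipid tail beads in a thin slab at the membrane center before sorting anything. Select those within 0.5 nm of the midplane and 2.0 nm laterally of the helix, average over frames, and rank by control minus construct. Use only constructs that remain transmembrane.

Sliding the motif changes its depth. Near the center, it can make crossing easier by leaving fewer tails in the core, with little water entry or movement of the phosphates. Both of your dimple measures could therefore undersell your best construct.

Water has the same blind spot, but it is useful for close calls. Count it out to 2.5 nm laterally and 2.0 nm from the midplane, subtract the control, and check each leaflet for off-center motifs. Plot both differences against depth with replica errors, as the signal may be just a few percent. If you cannot resolve them, take the deeper motif.

The evidence is narrow and other labs' results are mixed. Check that the cutoffs suit your bilayer, then run barriers on your picks and the wettest construct.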